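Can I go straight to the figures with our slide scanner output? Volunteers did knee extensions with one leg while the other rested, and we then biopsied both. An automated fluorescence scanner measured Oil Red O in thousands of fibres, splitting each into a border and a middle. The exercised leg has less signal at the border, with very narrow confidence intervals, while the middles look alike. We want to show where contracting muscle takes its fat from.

Not yet, because the scanner can only measure what the dye reveals. Oil Red O favours the border and leaves many droplets undetected, so fat lost across the whole fibre can appear to have left only the edge. Thousands of fibres make that biased estimate more precise. The resting leg cannot rescue it, since central droplets may be missed in both legs.

Mount spare sections from both legs together. Fix them, label laminin and fibre type, and stain for 20 minutes with BODIPY 493/503, protected from light. Image within roughly a day at 488 nm excitation, with enough resolution to separate droplets. Apply uniform thresholds, calculate 100 × stained area / region area, and test the region-by-leg interaction with borders of 2 and 5 µm, treating volunteers as the replicates.

The dyes have not been compared widely, so scan adjacent sections with each and seek electron microscopy if you can. With no tissue left, plot the result as a staining difference, acknowledge possible undetected central loss, and make no claim of preferential border use.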